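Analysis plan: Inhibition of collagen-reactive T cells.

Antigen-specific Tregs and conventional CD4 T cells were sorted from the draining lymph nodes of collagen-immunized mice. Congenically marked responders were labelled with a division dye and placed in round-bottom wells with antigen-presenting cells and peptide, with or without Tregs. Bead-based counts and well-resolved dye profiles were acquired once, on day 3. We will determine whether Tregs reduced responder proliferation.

A single harvest can mislead in animals, because divided responders leave the draining node and Tregs appear to delay their departure. Here the cells divided in wells, which they cannot leave, so the standard day 3 comparison is appropriate.

We will gate on live responders, exclude Tregs, and calculate the expansion index as ΣNᵢ/Σ(Nᵢ/2ⁱ), with Nᵢ cells in generation i. After averaging replicate wells, we will compare conditions within each independent cell preparation. A lower index and lower absolute counts with Tregs will be read as suppression.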